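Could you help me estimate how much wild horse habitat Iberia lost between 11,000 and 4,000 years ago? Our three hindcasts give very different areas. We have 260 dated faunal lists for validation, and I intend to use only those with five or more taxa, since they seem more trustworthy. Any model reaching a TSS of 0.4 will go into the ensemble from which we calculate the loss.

That admission rule could change your estimate simply through which sites get tested. Rich lists, even those without horses, may cluster in predicted habitat. Dropping the rest then removes easy true negatives, so specificity, TSS and AUC can decline while sensitivity and precision climb. A useful model could miss your bar. This tendency is thinly documented, so examine it before building the ensemble.

1. Set thresholds from modern data, and place each list in all slices its dates overlap.
2. Among horseless sites, see whether rich ones are more often predicted suitable. If so, filtering will cost specificity. Repeat among horse sites to anticipate gains in sensitivity.
3. Evaluate everything, then step the minimum up to five taxa, recording counts and prevalence. Stop if presences or absences run short.
4. Choose models that rank consistently well within cutoffs on sensitivity, F2 and Sørensen. Screen for overprediction using modern fit, fossil TSS and AUC, and a horses-everywhere baseline.

Calculate habitat loss from those models. If rankings are unstable, report the range across all three.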